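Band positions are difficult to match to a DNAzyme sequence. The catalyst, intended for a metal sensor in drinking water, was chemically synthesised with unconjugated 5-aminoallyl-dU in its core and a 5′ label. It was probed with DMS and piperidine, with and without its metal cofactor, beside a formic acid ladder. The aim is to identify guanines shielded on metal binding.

Check whether the modified positions were counted as gaps. Aminoallyl-dU (X) can yield a fragment in both chemistries, so a conventional purine count drifts toward the 3′ end by one purine for every X passed on the way up the ladder.

Rebuild the assignment with A+G+X in the formic acid lane and G+X in the DMS lanes. Start from a clear cluster in an unmodified binding arm and continue into the core. A cut at position n gives a labelled product of n−1 nucleotides. Use the sequence to decide whether a band common to both reactions is G or X.

After background correction and normalisation to total lane signal, report 1 − (intensity with metal / intensity without metal) for guanines. Keep X out of this score.

The rule rests on limited observation of enzymatically made DNA. Synthetic strands probably behave alike, but confirm this by comparing the band pattern with that of a thymine-containing copy. A blank piperidine-only lane does not rule out X bands in the treated samples.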